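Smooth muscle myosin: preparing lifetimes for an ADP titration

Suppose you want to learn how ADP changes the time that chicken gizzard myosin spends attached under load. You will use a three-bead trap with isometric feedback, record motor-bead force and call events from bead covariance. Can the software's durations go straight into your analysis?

Durations come from covariance falling on binding and recovering on release. With human β-cardiac heavy meromyosin on one feedback instrument, brief rises within apparent attachments have been scored as releases, so split events are a risk for your motor.

Before filtering, compare force during short gaps with clear releases at similar loads. A workable but untested rule merges only gaps under two covariance windows with no return to baseline. Adjust that limit to your relaxation and rebinding times. Merge where force holds longer than after real release, and keep events separate where it relaxes normally.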